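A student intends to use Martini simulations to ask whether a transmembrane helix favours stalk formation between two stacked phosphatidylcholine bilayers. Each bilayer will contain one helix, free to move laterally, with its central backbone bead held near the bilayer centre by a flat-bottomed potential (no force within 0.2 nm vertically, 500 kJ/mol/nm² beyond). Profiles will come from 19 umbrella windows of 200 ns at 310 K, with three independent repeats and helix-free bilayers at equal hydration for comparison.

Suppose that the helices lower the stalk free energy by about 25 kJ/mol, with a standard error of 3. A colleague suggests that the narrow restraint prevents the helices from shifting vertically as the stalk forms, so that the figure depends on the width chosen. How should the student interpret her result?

I start by picturing what the helix feels. Its hydrophobic core is buried and its ends sit among the headgroups, so sliding vertically drags polar groups into oil and exposes hydrophobic ones to water. I would expect its centre to wander by roughly 0.1–0.2 nm even without a restraint. Most of the time it therefore feels no added force, and it remains free to tilt, diffuse and disturb neighbouring lipids.

As the stalk forms, the facing leaflets rearrange, and a nearby helix might prefer a slightly different height. The colleague's mechanism is thus possible, but I need to size it. At 0.3 nm from the centre, the penalty is 2.5 kJ/mol, about the thermal energy at 310 K. At 0.4 nm it is 10 kJ/mol. To change the answer substantially, the helices would have to press persistently into the wall, sitting around 0.4 nm off centre in one state but not the other. That seems unlikely for a helix still anchored in an outer leaflet that remains largely intact, and free to move sideways from an awkward position.

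I also consider the direction. Any restraint cost shared by the flat and stalk states cancels. If the wall blocks a shift that the stalk favours, it makes the stalk more expensive, so removing it would increase the stabilisation. The proposed mechanism cannot manufacture the favourable effect.

I would interpret the result as real stabilisation of about 25 ± 3 kJ/mol for this model, hydration and helix concentration, with any width dependence probably no more than a few kJ/mol. She can answer her colleague from the existing trajectories by comparing helix heights and restraint energies in the flat and stalk windows. A rerun with a wider restraint is warranted only if the helices pile up against the wall.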